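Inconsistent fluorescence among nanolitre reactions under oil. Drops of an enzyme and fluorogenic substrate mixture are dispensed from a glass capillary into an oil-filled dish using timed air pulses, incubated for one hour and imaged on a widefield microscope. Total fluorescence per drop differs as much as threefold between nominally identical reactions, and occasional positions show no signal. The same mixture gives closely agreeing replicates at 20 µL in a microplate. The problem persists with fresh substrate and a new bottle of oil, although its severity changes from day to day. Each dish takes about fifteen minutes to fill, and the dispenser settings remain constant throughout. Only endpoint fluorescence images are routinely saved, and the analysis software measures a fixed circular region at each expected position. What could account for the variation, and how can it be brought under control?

The likeliest explanation is that the drops differ in volume. Constant air pulses do not guarantee constant delivery, and a diameter difference of only 44% gives threefold in volume. The microplate result largely clears the reagents.

1. Delivery may vary as the tip clogs, draws in oil or retains a drop, giving a blank followed by a double. Spin down the mixture, use a silanised tip of consistent bore, and set the balance pressure to hold the meniscus still. Release each drop against the dish floor. If a small diaphragm pump supplies the pulses, a weak setting may only sometimes overcome surface tension at the tip, so try higher pressure with a shorter pulse and remeasure the drops.
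2. Drops may drift outside the measuring circles, giving low or blank readings. Segment each actual drop and measure its background-subtracted, flat-field-corrected intensity. Microwells will stop the wandering.
3. Enzyme may adsorb to the glass or inactivate at the oil interface, which matters far more at this scale. Try 0.1 mg/mL BSA or 0.01% Tween 20, and discard the first few drops.
4. Drops may lose water, depending on humidity and temperature. Use water-saturated oil, a few millimetres deep, in a covered, humidified dish.
5. Reaction ages may differ by fifteen minutes, although this alone explains only about 25%. Keep the mixture cold until loading and compare rates.

First, overlay the circles on your saved images to check for missed drops. Then dispense one dish of fluorescent product alone and one of reaction mixture with an inert reference dye in a second colour. Record the dispensing order, and take brightfield and fluorescence images immediately and every ten minutes.

Variable starting diameters or absent drops implicate delivery, while shrinkage indicates water loss. If equally sized product drops read differently, check illumination and focus. If only the reactions vary after normalising to the reference, suspect enzyme loss.

For routine work, keep the reference dye, save brightfield images and report the slope of the product-to-reference ratio. If volume variation stays above about 10%, move to a positive-displacement nanolitre injector.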